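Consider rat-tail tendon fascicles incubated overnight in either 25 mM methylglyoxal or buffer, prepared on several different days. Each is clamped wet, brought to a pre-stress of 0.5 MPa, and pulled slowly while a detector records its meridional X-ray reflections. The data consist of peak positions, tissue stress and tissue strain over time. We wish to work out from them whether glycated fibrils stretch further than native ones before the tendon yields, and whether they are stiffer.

A reflection of order n lies at q = 2πn/D, so each frame supplies an absolute period, D = 2πn/q. Strain requires a second measurement, the pre-stress period D₀, giving ε = (D − D₀)/D₀. Both are measured after incubation, so both can respond to it.

Let a control start at a and yield at a + x. Let a treated fibril start shorter by s and yield at a period longer by g. Then

ε_control = x/a, and ε_treated = (x + g + s)/(a − s).

Since s is much smaller than a, their ratio is approximately 1 + (g + s)/x. Strain thus cannot distinguish g from s. Moreover, s competes with x, which is only 2–2.5 nm. Methylglyoxal can make s 1–2 nm, nearly doubling strain at the upper end even when g is zero. Plain extension still contains g + s, while using a as everyone's reference starts loaded, treated fibrils at −s/a.

The procedure follows from this. Estimate s first, and retain ordinary strain if s/x is negligible. Otherwise, plot each fascicle's stress against absolute D and obtain g directly at tissue yield, located by a 0.2% strain offset. Our first equation assumes one population, so examine the peaks there. Past yield they broaden and may divide into loaded and relaxing components, requiring two Gaussians.

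Writing Δ for treated minus control, g = ΔD_yield and s = −ΔD₀, so

Δextension = ΔD_yield − ΔD₀.

Report all three with confidence intervals, adding percentage strain as a valid but secondary description. A longer period requires evidence that g is positive.

For stiffness, force balance with negligible matrix load gives σ_fibril = σ_tissue/φ, where the fibril area fraction φ is about 0.74. After smoothing, take k = max(dσ_fibril/dD), in MPa/nm. This contains no reference period, whereas the modulus, kD₀, depends slightly on s. Include preparation batch as a factor throughout, as it can shift stresses by a third.

Nothing here equates D with molecular strain. The quoted range for s is also thinly supported and applies to very high doses, so estimate it from your own pre-stress frames.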